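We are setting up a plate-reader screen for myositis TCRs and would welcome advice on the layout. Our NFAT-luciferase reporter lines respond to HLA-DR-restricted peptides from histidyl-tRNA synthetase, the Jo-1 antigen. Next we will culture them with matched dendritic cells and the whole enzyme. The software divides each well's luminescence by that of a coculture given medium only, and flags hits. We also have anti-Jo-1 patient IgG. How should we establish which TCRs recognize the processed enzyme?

Export the raw luminescence, because your software's denominator may contain the response you are looking for. Every dendritic cell makes this synthetase and may present pieces of it. A TCR recognizing one could light up with medium alone and never be flagged.

1. Give priority to testing that denominator. Split the medium-only cocultures between anti-HLA-DR and its isotype, both at 10 µg/mL, and split the complex-loaded cocultures likewise.
2. Repeat the layout with that donor's monocytes or PBMCs. Expect lower sensitivity, but possibly a baseline low enough to reveal the effect of added enzyme.
3. Make complexes by incubating enzyme with high-titer patient IgG for an hour. Start at final concentrations of 2 µg/mL and 20 µg/mL respectively, and titrate them together. Add them to dendritic cells during overnight LPS maturation.
4. Reserve wells for reporters without presenters, free enzyme, patient IgG only, enzyme with healthy IgG, mapped peptide and an irrelevant TCR.
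5. Start with 50,000 reporters and either 50,000 dendritic cells or monocytes, or 300,000 PBMCs. Use the peptide control to choose a reading time suited to luciferase.
6. Within each TCR and presenter pairing, subtract unloaded counts from loaded counts. Separately, subtract blocked unloaded counts from isotype-treated unloaded counts. Derive cutoffs from well-to-well variation and the irrelevant TCR.

Call a hit when loading adds light that blockade removes. Also retain any line with a bright, blockable medium-only signal, and let the weaker presenters decide whether it responds to added enzyme. Brightness without presenters suggests tonic activity. A line that answers only to peptide is a candidate for poor processing only if its baselines are dim and the complexes stimulate another line.

Evidence for this baseline effect is sparse, so your blocked wells must show whether it arises with Jo-1. Even then, the TCR could be alloreactive or cross-reactive. Before crediting endogenous enzyme, try additional donors who share only the restricting allele, and knock the enzyme down in the presenters. Since it is essential, verify that those cells remain viable and still present added peptide.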